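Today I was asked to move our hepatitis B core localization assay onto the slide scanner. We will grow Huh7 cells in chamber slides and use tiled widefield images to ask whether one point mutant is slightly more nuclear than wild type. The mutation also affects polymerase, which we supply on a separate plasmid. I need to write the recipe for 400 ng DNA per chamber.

Generous polymerase could hide this small shift by keeping core cytoplasmic. I will start below one-fifth of the core plasmid mass, using 50 ng polymerase with 350 ng core for both constructs. That cutoff is only a rough guide, so I will also run chambers with empty vector replacing polymerase and see whether the shift points the same way. Wild type can itself be nuclear early or at low expression. I will therefore establish its baseline here, match dose, timing and antibody, and confirm similar core levels by Western blot.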